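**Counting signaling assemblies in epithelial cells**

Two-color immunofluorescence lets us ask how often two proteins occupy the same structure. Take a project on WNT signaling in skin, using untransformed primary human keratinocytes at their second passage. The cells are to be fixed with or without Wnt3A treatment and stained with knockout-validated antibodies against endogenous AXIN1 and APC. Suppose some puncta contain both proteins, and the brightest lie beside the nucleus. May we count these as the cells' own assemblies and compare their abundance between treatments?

Yes. The setting in which this reading becomes unsafe is the HEK293 family. HEK293 cells carry the adenoviral protein E1B-55k, which gathers endogenous AXIN1, APC, DVL2 and tankyrase into large perinuclear bodies. Laboratories differ in how much of this they see, so users of those cells check by co-staining the viral protein, then confirm their conclusions by knockdown and in a line without it.

Untransformed primary keratinocytes carry no adenoviral genes and make no E1B-55k. Nor does a position beside the nucleus by itself mark a punctum as artificial. The ordinary analysis therefore applies.

Collect Z-stacks with identical settings for both treatments. Subtract background, segment each channel at a fixed threshold, and count the objects positive for both proteins in each cell. Average these counts within each independent culture, and use the cultures as the replicates. Include the bright perinuclear puncta, and report the difference in endogenous AXIN1–APC puncta per cell with and without Wnt3A.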